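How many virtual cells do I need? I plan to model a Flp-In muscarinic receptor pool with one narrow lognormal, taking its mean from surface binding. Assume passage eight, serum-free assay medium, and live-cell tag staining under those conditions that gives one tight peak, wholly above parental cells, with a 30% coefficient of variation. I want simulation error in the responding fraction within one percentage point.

Best answer. More draws only help if you're drawing from the right shape, and a bulk mean can't supply that. Resistant Flp-In pools sometimes include everything from undetectable to very high expressers, in which case a narrow model overcounts the cells able to respond.

That would show up as a broad profile or a negative population. Your staining has neither, and it covers the same compartment as your binding, so the single distribution is appropriate.

Use σ² = ln(1 + 0.30²), about 0.086, and μ = ln(mean) − 0.043. Draw 10,000 cells, which keeps the 95% sampling margin within one percentage point.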